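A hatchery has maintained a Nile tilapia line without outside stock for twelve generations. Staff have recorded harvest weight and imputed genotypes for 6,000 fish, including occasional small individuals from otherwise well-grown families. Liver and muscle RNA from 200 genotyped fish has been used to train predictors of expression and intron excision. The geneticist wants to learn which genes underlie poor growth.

1. Which step matters most?

Give S-PrediXcan and colocalization recessive GWAS statistics wherever they produce stronger peaks than additive ones. Fit a genomic relationship mixed model under 0/1/2, 1/0/0 and 0/0/1 codings. At each variant, retain the more significant recessive test, changing the sign for 1/0/0, and pass the results on without thresholding. Additive input alone keeps only about 2q/(1+q) of the chi-square signal from a fully recessive allele of frequency q.

2. Why can predictors trained on dosage accept that input?

The weights describe which haplotype changes the RNA, and the statistics describe which haplotype stunts fish. These can coincide even when heterozygotes grow normally. Use the summary version, because regressing weight linearly on predicted expression would make the test additive again.

3. When should a gene be believed?

It should survive Bonferroni correction and colocalize with PP.H4 above 0.8, and conditioning on the best colocalized variant should erase the peak. The P values are approximate and experience is limited to cattle, so look for inflation elsewhere in the tilapia genome.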